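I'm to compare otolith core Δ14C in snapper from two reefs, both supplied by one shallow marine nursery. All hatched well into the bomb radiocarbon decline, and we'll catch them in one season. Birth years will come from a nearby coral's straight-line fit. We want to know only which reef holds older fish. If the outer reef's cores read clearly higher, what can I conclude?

The usual fear is that one value could belong to either the rise or the decline, but these fish all postdate the peak.

I'm also using one organism's calibration for another, which imports any difference between them. Phase diagrams for pure lipids similarly mispredict when membrane patches containing protein will gel. A coral can lie above local otoliths, even near a river, making fish seem too young.

To mislead me, though, that offset needs a question about absolute age, or groups that it affects differently. Mine share a nursery, and I only want their order. Raising the line moves both sets of birthdays equally.

I'll use the coral as planned. Higher cores would mean earlier births, so the outer reef's fish would be older.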